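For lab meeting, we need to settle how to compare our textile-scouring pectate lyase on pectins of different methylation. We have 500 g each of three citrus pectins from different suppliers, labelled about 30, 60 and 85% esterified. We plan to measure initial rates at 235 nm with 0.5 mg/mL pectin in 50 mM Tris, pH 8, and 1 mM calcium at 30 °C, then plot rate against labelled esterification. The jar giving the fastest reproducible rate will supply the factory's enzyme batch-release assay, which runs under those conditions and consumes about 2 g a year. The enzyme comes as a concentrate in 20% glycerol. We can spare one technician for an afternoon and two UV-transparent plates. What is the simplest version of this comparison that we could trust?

The main worry is that pectins from different suppliers also differ in methyl distribution, moisture, added sugar and salts, and their labels may be approximate. That could spoil a claim about methylation, but it cannot spoil your choice of jar, because you are testing the very material the factory will use, under its own conditions. Nor will you need a matching replacement, since 500 g at 2 g a year is nominally 250 years' supply. Measuring esterification would not change the decision.

Could a rate be false? Glycerol absorbs little at 235 nm and will be diluted equally across pectins. Highly esterified pectin can undergo spontaneous elimination and de-esterification, but both should be slight over a few minutes at pH 8 and 30 °C. Calcium might make the low-ester pectin hazy, and changing haze could mimic or mask product formation. Ordinary blanks and a check that rate follows enzyme dose should expose serious interference, and a release assay needs that proportionality anyway.

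So run it as planned. Dissolve each pectin fully before adding calcium, and use the first plate to find an enzyme dilution giving straight traces for about five minutes. On the second, test three separately weighed solutions per jar, each in duplicate with that dose, half that dose and no enzyme. That takes 3 × 3 × 2 × 3 = 54 wells. Choose the jar with the fastest blank-corrected rate that agrees between weighings and halves with the dose.

I am fairly confident that the 85% jar will be slowest, since pectate lyases prefer unesterified stretches. I expect the 30% jar to win, although some of these enzymes favour moderate methylation, and a win for the 60% jar would be just as usable. Present the plot as a comparison of three products identified by their labelled esterification.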